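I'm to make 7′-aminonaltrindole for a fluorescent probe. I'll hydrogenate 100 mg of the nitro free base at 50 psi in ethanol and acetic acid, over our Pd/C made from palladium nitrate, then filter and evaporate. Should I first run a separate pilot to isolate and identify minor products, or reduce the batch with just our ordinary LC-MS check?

I'm relying on an active catalyst to change a single group in a crowded molecule. In such mixtures other sites can react, sometimes taking atoms from the medium, and the resulting relatives get counted as product. This very substrate can do so in HCl buffer, giving an amine 34 Da too heavy, with chlorine probably on its phenol ring.

Whatever the mechanism, that chlorine has to come from somewhere. My acid is acetic, my solvent is ethanol, my substrate isn't a hydrochloride, and even the catalyst comes from a nitrate. Nothing supplies it, so it gives me no reason for a pilot. I'll reduce the batch, confirm the amine at m/z 430.21 in the ordinary check, and carry on.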